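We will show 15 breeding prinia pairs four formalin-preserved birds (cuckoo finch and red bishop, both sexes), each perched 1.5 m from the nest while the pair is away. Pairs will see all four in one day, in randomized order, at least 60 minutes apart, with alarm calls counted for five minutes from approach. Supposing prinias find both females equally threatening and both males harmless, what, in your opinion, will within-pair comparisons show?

Let's draw one row per pair and four columns, one per specimen. Each pair serves as its own control, so a generally noisy or quiet pair shifts its whole row, and we look at the differences along it. On our supposition, the two female columns should be high and the two male columns low.

What could disturb that? We are showing four birds in one day, so a pair alarmed by a female might still be agitated when a male appears, or might tire of motionless intruders by the fourth trial. But we have randomized the order, so a general rise or decline through the day falls on all four specimens about equally and mostly adds scatter. Lingering alarm specifically after females could narrow the gap somewhat. To erase it, though, that alarm would have to make a harmless bird provoke nearly as much calling as a threat, at least an hour after a brief exposure. Mobbing usually subsides within minutes of an intruder's departure, so we would expect only a modest residue.

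We might also wonder whether a still, formalin-preserved bird is convincing enough. Nesting birds readily mob mounts, plumage and shape survive preservation reasonably well, and at 1.5 m the returning pair gets a good look. Any preservative smell is shared by all four specimens, and starting the clock at approach means that a slow return doesn't use up the five minutes.

So we should see most pairs giving clearly more alarm calls to both the female cuckoo finch and the female bishop than to either male. The difference between the two females should scatter around zero, as should the difference between the two males, with both males drawing few calls. Position in the sequence may shift individual counts, but the main pattern should be a strong effect of specimen sex with little effect of species.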